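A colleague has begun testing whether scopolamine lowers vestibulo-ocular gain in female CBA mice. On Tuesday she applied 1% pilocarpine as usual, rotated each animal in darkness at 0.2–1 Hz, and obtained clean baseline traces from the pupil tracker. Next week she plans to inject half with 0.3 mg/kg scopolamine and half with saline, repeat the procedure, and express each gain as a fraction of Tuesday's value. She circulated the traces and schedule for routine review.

Tuesday's clean traces do not show that tracking will survive the injection. Pilocarpine constricts the pupil through muscarinic receptors, which scopolamine blocks. She should expect dilation within minutes, lasting an hour and a half or more. Increasing the pilocarpine or substituting carbachol would still mean competing at those receptors, with greater systemic risk.

The essential revision is to reduce the adrenergic drive to the dilator by adding brimonidine 0.2%/timolol 0.5%. Brimonidine limits noradrenaline release by a route that scopolamine leaves open. Both groups need both preparations at every session. That means repeating Tuesday's baselines, since otherwise each ratio would include the effect of changing the drops.

I recommend this sequence.

1. Run a pilot in darkness with scopolamine-treated mice. The combination is backed by reported experience without comparative pupil measurements, so she needs to see it work on her rig.
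2. Begin with 1–2 μL of brimonidine/timolol on the recorded eye at injection, followed after five minutes by a similar amount of her 1% pilocarpine. Wick off the surplus after each. These amounts and times are unvalidated.
3. Record from about 15 minutes after the second drop, ending within 90 minutes of injection. Adopt the smallest dose that holds tracking to the end.
4. In saline mice, compare the combination against pilocarpine alone. Monitor alertness and temperature, because brimonidine can lower gain through sedation and timolol can slow the heart.
5. Collect new baselines and the injection sessions on a common timetable, since retesting alone can reduce gain by about a tenth.
6. Measure pupil diameter in both groups, adjust calibration accordingly, and calculate gain as eye amplitude divided by table amplitude.

If the pupil is well tracked and gain still falls by around half, she should keep the data. Scopolamine can weaken the reflex that much.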